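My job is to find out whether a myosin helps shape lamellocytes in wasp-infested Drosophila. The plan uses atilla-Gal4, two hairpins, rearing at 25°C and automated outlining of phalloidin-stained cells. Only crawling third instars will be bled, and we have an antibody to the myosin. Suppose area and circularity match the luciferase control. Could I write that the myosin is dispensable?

People will ask about the larger, longer lamellocytes of prepupae, but bleeding only crawling larvae excludes those.

My concern is that I'd be reading an unchanged cell as one that lacks the protein. Whenever silencing is feeble or begins shortly before the measurement, enough protein probably lingers to do the job. With atilla-Gal4, which is weak and starts only during differentiation, I could dismiss a myosin that is still present and working. So no, I couldn't write that.

I'll use Tep4-Gal4 instead. It's labelled a progenitor driver, but is also active in lamellocytes, more strongly than atilla-Gal4, and depletes protein there without stripping it from plasmatocytes. That is established for Frl and WAVE, so my target needs its own staining.

Alongside, I'll run frl, Rac2 or Cdc42 RNAi, avoiding WAVE and Arp2/3, whose knockdown leaves lamellocytes looking normal. I'll report no detectable shape requirement only if the positive control turns stellate and myosin staining largely disappears from lamellocytes while remaining in their plasmatocyte neighbours.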